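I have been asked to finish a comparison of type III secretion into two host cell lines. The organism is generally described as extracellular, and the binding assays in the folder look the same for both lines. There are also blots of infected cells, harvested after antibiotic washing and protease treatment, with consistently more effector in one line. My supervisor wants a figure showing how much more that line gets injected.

What could survive the protease? Injected effector would, but so would anything contained in or secreted by swallowed bacteria. Even an "extracellular" organism may enter one line several times more readily, and neither binding nor total CFU would tell me. I need parallel slides, with bacteria stained in one color before permeabilization and another afterward. I will count double-labeled bacteria as outside and those with only the later color as inside. If the band ratio between lines tracks the ratio of inside counts per cell, my figure can claim only more cell-associated effector alongside more uptake.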